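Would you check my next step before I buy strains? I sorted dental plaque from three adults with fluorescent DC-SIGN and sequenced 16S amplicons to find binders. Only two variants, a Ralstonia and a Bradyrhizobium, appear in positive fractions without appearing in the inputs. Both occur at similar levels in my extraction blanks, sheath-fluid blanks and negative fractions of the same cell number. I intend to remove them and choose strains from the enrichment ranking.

A rushed reading would call those two variants strongly enriched because they rose from zero in every donor. Your controls give no support to that, and your plan to remove them is sound.

Deleting such taxa costs you binders when they recur in positive fractions while being scarce in blanks and negative fractions. That pattern suggests the lectin selected them, and it warrants a culture test even for a typical water or soil organism. Yours appear equally without lectin selection and without any sample. Background DNA explains this, and it would be swamped in the much richer unsorted plaque.

Go ahead with one list. Keep variants detected in all three inputs and above 0.1% in at least two. For each donor, calculate f × p / u, with f the positive share of events, p the variant's positive-fraction abundance and u its input abundance. Rank the means and make sure they do not track u.

Buy the leading strains and confirm that both mannan and EGTA reduce their staining. Record the control results as your reason for the two exclusions.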